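A hurried microscopist might decide that a heavily diluted antibody works as well as ever, because the same proportion of its spots lies on synapses. In fact, many synapses have dropped from view. Spots elsewhere have faded with them, possibly owing to image processing, leaving the proportion nearly intact.

Lipid chemists face the converse. They read each molecule against an isotope-labelled copy, but the relationship between the two signals can creep over days, for reasons still unexplained. A ratio can therefore stay still when the quantity of interest moves, or move when it stays still. Everything depends on how the comparison signal behaves.

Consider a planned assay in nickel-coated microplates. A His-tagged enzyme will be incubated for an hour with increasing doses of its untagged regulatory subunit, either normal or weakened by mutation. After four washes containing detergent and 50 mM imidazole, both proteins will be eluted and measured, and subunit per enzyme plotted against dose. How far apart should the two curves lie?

They may lie closer than the amounts of bound subunit warrant. Retained enzyme is the comparison signal here, like the total spot count or the labelled copy, though the kinship is only arithmetical. On cobalt beads, binding can help a tagged protein persist through imidazole washes. Whether plates do this needs testing, but if normal subunit doubled enzyme retention, a sixfold difference would appear threefold.

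To find out, include enzyme-only wells and plot retained enzyme against dose for each subunit, in independent replicates. Unless those plots stay at the enzyme-only level, don't divide by them. Load equal enzyme, wash identically, subtract the subunit recovered from enzyme-free wells, and compare mutant with normal at each dose, presenting enzyme recovery as a separate result.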